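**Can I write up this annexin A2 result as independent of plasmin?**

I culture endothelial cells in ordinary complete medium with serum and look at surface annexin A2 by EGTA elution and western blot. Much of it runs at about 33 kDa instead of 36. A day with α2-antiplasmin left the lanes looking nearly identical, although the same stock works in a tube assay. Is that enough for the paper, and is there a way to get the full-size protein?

**Best answer**

Calling it plasmin-independent could wrongly exclude one of two enzymes involved. In cultures like yours, much of that band can come from a chymotrypsin-like activity, probably in the serum. Plasmin appears to cut only five residues away, so its product hides in the same place. Inhibit either enzyme and the other still clips the protein.

What you need is **30 µM chymostatin together with 0.66 µM α2-antiplasmin**, present for the entire incubation. Here is how I would test it.

1. Split your wells into two groups. Leave one alone, and strip the other at 4°C for 20 minutes using 10 mM EGTA in Hank's solution without calcium or magnesium. Plasmin's role is easier to see during recovery from stripping.
2. Give each group four treatments in your normal medium: nothing, chymostatin, α2-antiplasmin and the pair. Chymostatin does not last in water, so add it fresh. Cells reportedly tolerate 24 hours.
3. Collect EGTA eluates and run a gel that spreads out 30–36 kDa. Detect with a C-terminal antibody, and include stripped-cell lysate to show where intact protein runs.
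4. Look beyond band darkness. A sharper band with α2-antiplasmin, or a slightly higher one with chymostatin, perhaps accompanied by another near 31 kDa, points to continued cutting. If only the pair leaves almost everything at 36 kDa, both activities can contribute.
5. Try your serum and any supplement on a chromogenic chymotrypsin substrate. Even a weak reading may be relevant.
6. Check the medium, because blocking plasmin can increase release of annexin A2 on membranes. Remove debris at 2,000×g for 5 minutes, then blot the pellet from 30 minutes at 17,000×g.

Word the paper cautiously. The support is qualitative and from a single endothelial line, the sites are inferred, and the second enzyme has not been identified. Plasmin may dominate in monocytes, for example, so redo the four treatments if you change cell type or serum lot, or go serum-free.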